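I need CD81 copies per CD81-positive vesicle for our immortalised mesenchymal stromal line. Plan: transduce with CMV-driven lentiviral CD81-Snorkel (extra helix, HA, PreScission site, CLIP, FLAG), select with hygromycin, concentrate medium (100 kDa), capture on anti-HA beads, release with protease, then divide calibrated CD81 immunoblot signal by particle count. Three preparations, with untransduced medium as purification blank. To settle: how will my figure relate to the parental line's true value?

The obvious reading is that calibrated CD81 signal divided by particle count gives the mean copies per CD81-positive vesicle, and that this applies to the parental line because the cell background is the same.

For that to hold, transduction would have to leave CD81 loading per vesicle roughly unchanged. Here, a strong CMV promoter adds tagged CD81 on top of the endogenous protein, and CD81 is efficiently sorted into vesicles. Some of the excess could displace native CD81 or spread across more vesicles, but nothing in the design holds the total at its normal level. Anti-HA capture pushes the same way, since it misses vesicles carrying only native CD81 and tends to favour those with many tags.

The untransduced blank measures nonspecific capture, so it cannot reveal this bias, and all three preparations will share it. The tagged protein may be distinguishable by size on the blot, but counting only the native band would not restore the parental value, because the two forms may compete for loading and the vesicles were selected by tag.

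My figure will therefore most likely overestimate the parental value, by a factor this experiment cannot supply. It describes HA-captured vesicles from the overexpressing line. For the parental number, I'll use untransduced medium and divide its calibrated vesicular CD81 signal by the number of CD81-positive particles, measured by single-vesicle antibody staining sensitive enough to detect vesicles with few copies.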